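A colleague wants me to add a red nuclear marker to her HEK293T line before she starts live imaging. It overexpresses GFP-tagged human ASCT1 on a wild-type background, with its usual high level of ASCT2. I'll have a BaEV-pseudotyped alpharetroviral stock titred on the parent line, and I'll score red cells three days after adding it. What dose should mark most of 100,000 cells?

I'd distrust the titre if these cells depended on human ASCT1 alone. In HEK293T, the overexpressed, tagged version admits BaEV vectors hundreds of times less efficiently than ASCT2 does. Her line still has ample ASCT2, though, and closely resembles the cells used for titration, so the normal calculation holds.

MOI 3 should mark most of them. For 100,000 cells, that means 300,000 transducing units, which I'll divide by the titre to get a volume. I'll add a modest margin and transduce in the ordinary way.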